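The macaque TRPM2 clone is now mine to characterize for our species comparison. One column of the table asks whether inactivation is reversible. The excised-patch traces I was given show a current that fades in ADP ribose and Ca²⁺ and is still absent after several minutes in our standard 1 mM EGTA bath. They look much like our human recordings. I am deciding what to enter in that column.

I should try a 10 mM CDTA wash at pH 7.1 before entering anything. Human TRPM2, once inactivated, apparently stays locked by the nanomolar Ca²⁺ that EGTA leaves behind, yet partly revives at low picomolar levels. I will exclude Mg²⁺ to keep the chelator free, and ADP ribose because it strengthens the lock. I have no evidence that macaque channels behave this way, so I will run EGTA and then CDTA for the same time on one patch, testing briefly after each. Current returning only after CDTA would argue against writing "irreversible."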